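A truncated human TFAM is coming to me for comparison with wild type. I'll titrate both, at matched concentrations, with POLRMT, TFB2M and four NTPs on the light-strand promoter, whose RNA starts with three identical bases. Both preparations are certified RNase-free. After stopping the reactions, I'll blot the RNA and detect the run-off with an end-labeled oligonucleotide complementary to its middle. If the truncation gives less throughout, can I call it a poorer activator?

Nuclease in one preparation would be the standard objection, but both have been cleared of it.

A labeled oligonucleotide and a repetitive start do make me pause. When detection depends on extending a tiny primer over a repeat, poor priming can pass for poor transcription. At this promoter a dinucleotide slips or dead-ends, and the +2 to +4 trimer works badly, so primed assays need the +1 to +3 trimer.

But all of that requires a primer in the transcription reaction. Mine starts from NTPs alone, and the oligonucleotide meets only finished RNA, far from the repeat. I'll run the titrations as planned and read consistently lower run-off as weaker activation under these conditions.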